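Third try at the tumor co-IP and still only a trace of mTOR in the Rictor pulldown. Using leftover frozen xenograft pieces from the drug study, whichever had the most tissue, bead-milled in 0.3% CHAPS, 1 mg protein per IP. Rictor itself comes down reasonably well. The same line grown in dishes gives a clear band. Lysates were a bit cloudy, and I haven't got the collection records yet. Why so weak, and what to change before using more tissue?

Get the collection records before using more tissue, because you may have picked treated tumors. Prolonged rapalog dosing reduces mTOR bound to Rictor, whereas kinase inhibitors generally don't. Even brief rapalog exposure can lower recovery in cultured cells despite normal phospho-AKT, though this is less certain in tumors. That said, the largest pieces are often vehicle tumors with necrotic centers, so tissue quality and milling are my first technical suspects.

1. Choose promptly frozen vehicle tumor and take the viable rim.
2. Pulverize under liquid nitrogen and Dounce in cold 0.3% CHAPS with inhibitors, about 1 mL per 50 mg, since milling heat and foam can separate complexes.
3. Spin twice at 16,000 g, avoiding the fat layer, as cloudiness suggests lipid or debris. Check inputs for intact mTOR.

Test the method first by milling half a cultured cell pellet and lysing half gently. If both work, suspect the tissue. If good vehicle tumor still fails, try DSP crosslinking during lysis.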